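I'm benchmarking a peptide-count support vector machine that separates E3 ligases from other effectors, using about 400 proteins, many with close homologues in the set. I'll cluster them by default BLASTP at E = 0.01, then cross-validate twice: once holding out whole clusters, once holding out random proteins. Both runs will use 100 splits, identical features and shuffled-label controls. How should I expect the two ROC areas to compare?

Expect the random-protein split to give the higher ROC area, probably by a clear margin, with both shuffled-label controls near 0.5. The size of the gap depends on how much signal the ligase families share.

Close homologues have many peptides in common and usually carry the same label. Random splitting puts relatives on both sides, so the classifier can score well by recognising a family it has already seen. Holding out whole clusters removes that shortcut.

BLASTP will miss some remote relationships, which could leave related proteins in different clusters. To erase the gap, though, it would have to miss the close relatives that share many peptides, and E = 0.01 is permissive enough to find those readily. Pairs too diverged to be detected share few exact peptides, so they should raise the cluster-based area only slightly and leave the order unchanged.

Use the cluster-based area as your estimate for proteins with no detectable homologue in training, and the random-split area for new members of families already represented.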